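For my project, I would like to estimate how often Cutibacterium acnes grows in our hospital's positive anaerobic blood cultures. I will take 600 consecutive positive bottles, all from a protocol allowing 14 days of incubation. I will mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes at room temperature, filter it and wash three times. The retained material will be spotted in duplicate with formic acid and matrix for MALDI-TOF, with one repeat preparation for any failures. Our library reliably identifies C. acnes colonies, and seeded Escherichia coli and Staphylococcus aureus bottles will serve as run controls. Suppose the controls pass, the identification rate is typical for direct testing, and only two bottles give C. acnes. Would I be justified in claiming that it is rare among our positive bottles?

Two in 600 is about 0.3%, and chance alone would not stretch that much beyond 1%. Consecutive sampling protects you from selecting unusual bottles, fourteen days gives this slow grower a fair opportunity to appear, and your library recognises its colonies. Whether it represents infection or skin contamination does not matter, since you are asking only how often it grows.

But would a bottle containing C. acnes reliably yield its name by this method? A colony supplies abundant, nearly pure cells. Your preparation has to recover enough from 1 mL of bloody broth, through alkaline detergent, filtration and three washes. That buffer is there to burst blood cells, and the method assumes that it spares every bacterium. If it also broke open C. acnes, the proteins you need would wash through the filter, beyond the reach of formic acid. Your controls establish tolerance only for E. coli and S. aureus, a repeat would repeat the loss, and common species could keep the overall identification rate looking normal.

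You would not guess it from the thick wall, but limited experimental evidence suggests that C. acnes can fail after this treatment, apparently through lysis. Results differ between laboratories, so you need to find out whether it happens in yours. Grow a few isolates in seeded bottles containing blood, and put them through the exact preparation alongside E. coli.

I would not claim rarity from two direct identifications. Base the estimate on anaerobic subculture of untreated broth from all 600 bottles, holding the plates for at least a week and identifying the colonies, which your library does reliably. If only a handful contain C. acnes by that route, you can call it rare.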